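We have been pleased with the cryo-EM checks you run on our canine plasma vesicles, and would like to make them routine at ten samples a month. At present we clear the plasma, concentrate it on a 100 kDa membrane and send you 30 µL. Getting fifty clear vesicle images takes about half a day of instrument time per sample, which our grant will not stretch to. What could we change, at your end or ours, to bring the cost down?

I would add size exclusion chromatography before concentrating. A 100 kDa membrane retains lipoproteins and much of the plasma protein, even after washing, so the likely bottleneck is finding sparse vesicles against a dense background. Removing that protein lets you concentrate much further.

1. Collect plasma after a 12 hour fast to reduce chylomicrons, and clear it twice at 2,500 g for 15 minutes.
2. Load 0.5 to 1 mL onto a suitably sized 35 nm qEV or 10 mL Sepharose CL-2B column in filtered PBS. Pool the early vesicle fractions, stopping before A280 climbs steeply. This also depletes HDL and LDL, but expect some VLDL, seen as filled spheres without a bilayer.
3. Concentrate to 20 to 30 µL, aiming for roughly 10¹¹ particles/mL or more. Remember that particle counters also count lipoproteins.
4. At our end, we can try lacey grids with ultrathin carbon, or repeated sample application, to capture more vesicles.
5. We can also batch the monthly samples, locate vesicles at low magnification and collect automatically. About 3 to 5 Å per pixel is enough for routine morphology.

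Try this first on two split samples, comparing usable vesicles per hour before fixing the budget. The column can shift the population you recover, so this also links the new results to your old ones.

If lipoproteins still dominate, add an iodixanol gradient. If cost remains too high, check every sample by negative stain and reserve cryo-EM for two or three a month.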